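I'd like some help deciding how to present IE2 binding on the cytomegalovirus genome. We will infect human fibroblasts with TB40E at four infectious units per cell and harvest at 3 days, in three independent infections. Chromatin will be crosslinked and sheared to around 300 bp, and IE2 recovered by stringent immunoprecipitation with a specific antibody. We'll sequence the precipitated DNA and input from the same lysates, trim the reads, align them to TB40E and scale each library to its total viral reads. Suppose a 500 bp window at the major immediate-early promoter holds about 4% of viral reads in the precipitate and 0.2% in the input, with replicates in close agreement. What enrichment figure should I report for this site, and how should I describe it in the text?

Let's start with what we are counting, which is the share of viral fragments that falls in one window. The genome is roughly 235 kb, so 500 bp should hold about 0.2% of evenly distributed reads. Our input matches that, giving no sign of a copy number or mapping anomaly here.

Now suppose IE2 were not bound and we recovered only DNA stuck to beads or antibody. We would expect the precipitate to resemble the input, with about 0.2% in the window. Very active promoters can be somewhat overrepresented in unrelated precipitates, but we would need a twentyfold local preference surviving stringent washes, which is unlikely. Evenly distributed background would actually shrink the ratio. IE2 is also known to bind the cis-repression sequence at this promoter, so a summit there would fit well. An IgG control would be useful confirmation.

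Next we should ask which genomes are in the denominator. At three days we have many replicated copies, some packaged and inaccessible to IE2. These add input reads roughly evenly, so scaling to total viral reads largely cancels their contribution. That scaling also removes information about absolute recovery, and any IE2 binding elsewhere on the genome raises the average against which we compare this site. We therefore have a relative measure, which cannot tell us what fraction of genomes is occupied.

So we divide 4% by 0.2% and report about 20-fold enrichment, or about 4.3 on a log2 scale, with the spread of the three ratios, each calculated against its own input. We could write: "At 3 days after infection, a 500 bp window at the major immediate-early promoter was enriched approximately 20-fold in IE2 immunoprecipitates relative to matched input, after normalising each library to total viral reads (three independent infections)." We can describe this as strong, reproducible IE2 association with the region, with the window coordinates given.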